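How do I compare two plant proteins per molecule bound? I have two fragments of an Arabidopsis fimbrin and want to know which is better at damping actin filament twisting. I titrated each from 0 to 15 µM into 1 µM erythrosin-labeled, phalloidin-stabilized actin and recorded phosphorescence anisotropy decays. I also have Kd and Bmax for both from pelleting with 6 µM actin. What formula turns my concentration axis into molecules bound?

Best answer: You need one more binding experiment first. Pelleting gives apparent constants, and values fitted at 6 µM actin may mispredict occupancy at 1 µM. One fragment can follow the prediction while its relative binds only half as much. That fragment would then look half as effective per molecule as it really is, and about half as cooperative, in every replicate.

The quadratic binding equation won't rescue you. You should account for ligand depletion, but ignoring it underpredicts binding at lower actin, so it cannot explain an overprediction.

1. Pellet both fragments with 1 µM actin, using the label, phalloidin, buffer and temperature of your anisotropy samples. This step matters most. If you used 40 µl before, use 240 µl to keep the same amount of actin.
2. Span the full 0 to 15 µM range. Calculate v, the moles of bound fragment per mole of actin protomer, from these pellets alone. Overlay the old predictions to see whether any conclusions change.
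3. Turn each decay's initial and final anisotropies into an angle: θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].
4. Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 for bare actin and θsat for saturated actin. The exponent n approximates how many protomers each molecule affects. Call the effect cooperative only if this curve clearly beats a straight line.
5. Give θ0 − θsat and n separately, since the effect per molecule at low occupancy is their product.
6. Test for bundling by turbidity and by FRET between separately labeled filaments, with 20 mM MgCl2 as a positive control. Loose bundles can escape FRET.

The evidence for this discrepancy is thin and its cause is unknown, so don't just divide by two. Your overlay will show whether extrapolation is safe for each fragment over this range.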